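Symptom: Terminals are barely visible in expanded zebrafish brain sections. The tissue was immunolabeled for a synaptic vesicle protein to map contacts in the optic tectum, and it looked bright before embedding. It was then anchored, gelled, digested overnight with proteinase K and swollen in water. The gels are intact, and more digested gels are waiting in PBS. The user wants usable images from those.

Remedy: Immunostain the waiting gels a second time. Processing removes dye and swelling dilutes it, and extra detector gain cannot replace it. Digested tissue may still bind antibodies. Wash out all protease with PBS, repeat the primary at its original concentration and duration, wash, and repeat the secondary for two days at 4 °C. Wash again and expand. Allow at least four extra days. Support comes from qualitative work in insect brain, so compare your fish gels with once-stained and no-primary controls at identical settings before adopting this routinely.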